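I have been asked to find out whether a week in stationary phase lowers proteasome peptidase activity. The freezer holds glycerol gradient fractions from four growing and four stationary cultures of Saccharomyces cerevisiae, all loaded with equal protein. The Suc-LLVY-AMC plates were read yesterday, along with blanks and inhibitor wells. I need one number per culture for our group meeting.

Do I need anything besides fluorescence? If I were looking for PA28 or LMP7 loss in mouse macrophages, I would blot for both, since cleavage can miss either. Results differ between labs there, so I would also check knockout controls. But budding yeast has neither PA28α/β nor LMP7, and my question concerns activity itself.

I will subtract background, confirm that the signal is linear and inhibitor-sensitive, sum each peak, and divide by the mean for growing cultures. That ratio is the number to present.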